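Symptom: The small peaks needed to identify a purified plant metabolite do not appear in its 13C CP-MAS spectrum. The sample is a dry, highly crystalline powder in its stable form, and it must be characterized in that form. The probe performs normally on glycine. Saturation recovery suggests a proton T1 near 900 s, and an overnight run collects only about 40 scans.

Calling those carbons absent would mistake too few scans for missing signal. Ball-mill the powder dry with 1.6 mol% anhydrous CuCl2 at 30 Hz for 30 minutes. Paramagnetic copper can bring T1 down to around a second without dissolving the solid or changing its polymorph, giving up to thirtyfold better signal-to-noise in the same time. Remeasure T1 and recycle at 1.3 times that value. Evidence across materials is thin, so compare powder diffraction before and after. Solvates, metastable forms, easily amorphized solids and copper-reactive compounds may not survive.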